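Can a faulty part be worse than a missing one? In worms, a point mutation can lock a gene regulator in its repressing state. Target genes are then quieter than in animals lacking the regulator, and knocking down the mutant protein brings their resting expression back.

Similarly, the enzyme OGT cleaves the protein HCF-1 and decorates it with sugars. Mutating the cleavage site reduces decoration, probably by sequestering the enzyme, while deleting the site leaves it almost normal. Each faulty part keeps an interaction, and removal exposes its influence.

Exercise.

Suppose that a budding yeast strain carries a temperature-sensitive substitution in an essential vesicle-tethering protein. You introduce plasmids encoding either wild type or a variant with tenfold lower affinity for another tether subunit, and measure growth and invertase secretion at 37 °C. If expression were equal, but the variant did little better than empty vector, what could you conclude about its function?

Solution. The experiment treats a damaged host protein as a missing one, although it may retain its contacts. It corresponds to the mutated cleavage site, and the other subunit to OGT. Wild type could win that subunit back where a weak binder could not, making an adequate variant look nearly dead.

You can conclude only that the variant complements poorly in this background. Even an intrinsic defect at 37 °C is unproven. Competition is also uncertain, since findings with other proteins conflict, so test it as in the worm, by removal. Repress the chromosomal gene with a doxycycline-controlled promoter, verify protein loss by blot, and repeat both assays at 37 °C with the same plasmids. A defect that remains belongs to the variant. Good complementation would need this test too if the protein self-associates, because mixed assemblies may conceal faults.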